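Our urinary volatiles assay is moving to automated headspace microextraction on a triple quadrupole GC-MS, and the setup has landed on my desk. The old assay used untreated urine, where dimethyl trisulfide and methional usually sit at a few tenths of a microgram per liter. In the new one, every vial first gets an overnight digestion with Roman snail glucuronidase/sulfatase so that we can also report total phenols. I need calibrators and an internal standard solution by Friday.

My first thought is to raise the phenol calibrators and leave the sulfur compounds alone, since neither looks able to form a glucuronide. That would be a mistake. Snail enzyme digestion typically lifts both about ten- to fifteenfold, to around 1–10 µg/L. The change happens in the sample, so a different extraction and detector will still face it.

I will set each labeled standard at the old concentration multiplied by the expected rise. Methional at 0.3 µg/L becomes about 3 µg/L, which calls for 15 ng in 5 mL of urine. Calibrators from one fifth to five times that level will span 0.6–15 µg/L. I will repeat the calculation for the trisulfide with a factor of fifteen, and add both standards once digestion is over.

These multipliers are only lightly tested, and my incubation may give different ones. Before fixing the sequence, I will run several people's urine with and without digestion, along with an enzyme blank, and recenter the standards on what I find. I also need to check fiber linearity and look for new interfering peaks in the digests.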